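Differences created at the start of a process need not survive to its end. A measurement can thus be accurate and still give a false account of what came before.

When dog stem cells form blood from attached aggregates, progenitors are evident around day seven and may be undetectable two days later. The reason for this schedule is unknown. Someone staining only on day twelve could decide that the culture never produces them.

In yeast, silenced DNA initially shuts out transcription by an introduced polymerase almost completely. With prolonged induction, it behaves much more like unsilenced DNA, perhaps as rare escapes accumulate. The biology differs, but in each case the telling observation is available only early.

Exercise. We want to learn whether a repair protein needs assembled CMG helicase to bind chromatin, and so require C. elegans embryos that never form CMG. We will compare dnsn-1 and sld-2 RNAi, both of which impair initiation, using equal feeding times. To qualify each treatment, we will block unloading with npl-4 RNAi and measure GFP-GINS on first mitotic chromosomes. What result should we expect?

Solution. "Never forms" is a claim about the whole cycle, tested here only near its end. GINS recruitment corresponds to the passing wave of progenitors, and the two depletions, like the two yeast states, may converge. Analogy cannot tell us that they will, but it is known that SLD-2 depletion allows recruitment while leaving little mitotic CMG. Inactive helicase may be less stable. Expect both treatments to qualify, one falsely. Repair protein binding after sld-2 RNAi could then be misread as independent of CMG.

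Mitotic loss does not prove that assembly failed. Qualify the treatments without npl-4 RNAi, imaging GINS and histone in the female pronucleus from the end of meiosis II. Both will prolong condensation, but GINS persists on those chromosomes when SLD-2 loss delays activation, and is absent when DNSN-1 loss prevents assembly. Use dnsn-1 RNAi, after confirming that absence alongside normal licensing and nuclear GINS.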